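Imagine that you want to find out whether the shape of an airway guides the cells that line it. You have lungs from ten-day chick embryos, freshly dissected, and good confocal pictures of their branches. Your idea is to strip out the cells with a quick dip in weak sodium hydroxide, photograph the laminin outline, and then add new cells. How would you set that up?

The detail that should catch your ear is that these lungs are embryonic. At that age the cells may be propping up the matrix. Take them away, however quickly, and the airways can fold shut while still staining for laminin.

So tie the matrix together first. Formaldehyde would lock in the cell contents, so use EDC, a crosslinker believed to stay outside unbroken cells. Make up 5 mM on the spot in 0.1 M MES, pH 4.7, and give the whole lung five minutes at room temperature.

Now you may remove the cells. Start with half an hour of acetone, swapped halfway, then 10 mM hydroxide until you can see through the tissue, then about 500 units of DNase I for half an hour at 37°C. Keep everything shaking, and follow each bath with ultrapure water. Wash for three days in antibiotic PBS, and allow four hours in medium.

We are borrowing from mouse pancreas, so include native lungs and scaffolds without EDC. Find the smallest dose that keeps airways open without trapping nuclei, cytoplasm or membrane proteins.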